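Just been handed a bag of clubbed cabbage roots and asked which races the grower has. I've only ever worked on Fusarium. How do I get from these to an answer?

You'll need to inoculate a set of differential hosts and see which ones club, which takes about two months. Plasmodiophora brassicae won't grow on agar, and routine PCR confirms only the species.

1. Order seed now from a clubroot lab or gene bank. I'd use the Williams set (Jersey Queen, Badger Shipper, Laurentian and Wilhelmsburger), plus a susceptible Chinese cabbage such as Granaat and the grower's cultivar. The larger European Clubroot Differential set gives finer resolution.
2. Wash the clubs and freeze them at −20°C.
3. Blend pieces from several clubs in water, filter through cheesecloth and count the resting spores, about 3 µm across, in a haemocytometer. Adjust to 10⁷ per mL.
4. Dip the roots of week-old seedlings, pot into peat mix at pH 5.5 to 6.0 and add 1 mL of suspension each. Use three replicates of 12 plants per host, with uninoculated controls kept separately.
5. Grow at 20 to 24°C, very wet for two weeks, then water normally.
6. At six weeks, score washed roots from 0 to 3. The disease index is the mean score divided by three, times 100.
7. Match the pattern to the Williams key, stating your susceptibility cutoff (commonly 50). If Granaat scores below about 80, bulk fresh spores on it and repeat.

Report the result as the population's apparent race, since fields often hold mixtures whose members behave differently alone. If you need those separated, grow fresh galls on susceptible canola and raise several isolates, each from the spores in one washed host cell, checking purity by sequencing before typing them. Autoclave all waste, because the spores survive for years.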